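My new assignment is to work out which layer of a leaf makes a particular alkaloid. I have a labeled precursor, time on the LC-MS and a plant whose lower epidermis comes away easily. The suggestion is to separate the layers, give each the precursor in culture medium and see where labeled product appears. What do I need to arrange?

That plan assumes a peel keeps what it makes. Lower epidermis from one alkaloid-rich narrow-leafed lupin cultivar loses almost everything in its alkaloid pool within six hours in B5 feeding medium. The reason is unresolved and my plant may differ, but a similar loss could have me calling a productive layer inactive.

My default will be to label before dissecting. That works for lupanine, without being proven the better method, so I'll borrow the lupin recipe as a starting point. It uses detached leaves from four- to six-week-old plants, fed continuously through the petiole with 5 mM ¹³C₆,¹⁵N₂-L-lysine in water. I'll substitute my precursor and give controls its unlabeled form.

I'll need replicate leaves for 0, 6, 10, 18 and 24 hours. At each harvest I'll peel, then instantly freeze peel and remainder apart, remembering that the remainder contains upper epidermis. I'll measure labeled and unlabeled product to see which fraction leads in new product and percent labeling. Labeled precursor will help me judge whether supply accounts for that. A late pathway product may be harder, as alkaloids beyond lupanine barely label in a day.

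Fast import could mimic local synthesis, so I also need qPCR of pathway genes in freshly frozen fractions and mass spectrometry imaging at 6 and 10 hours.

Since this is a different system, I'll check retention beforehand. Half of each peel gets frozen immediately, and half gets the proposed medium, volume and incubation time. I'll measure unlabeled product in both, plus spent and blank medium, against starting mass. That tells me whether product is lost, though not why. Depletion means staying with whole leaves. Product in the liquid means assaying the liquid in any peel experiment. Stable content means I can feed peels.

I'll accept a positive from mesophyll-free peels as evidence of independent synthesis, and take any negative back to whole leaves.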